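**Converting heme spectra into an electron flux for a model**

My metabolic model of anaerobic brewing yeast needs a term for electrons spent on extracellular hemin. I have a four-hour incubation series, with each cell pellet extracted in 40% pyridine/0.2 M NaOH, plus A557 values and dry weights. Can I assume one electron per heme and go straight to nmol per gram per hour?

**Top answer**

One electron per heme is right, but your input is probably inflated. At 40%, pyridine on cells makes ferrous heme keep appearing after the incubation ends, plausibly through membrane damage. Your model would treat that as metabolism. The excess need not be constant, so fitting a slope won't reliably remove it.

Generate a fresh series under anaerobic conditions, leaving out ferricyanide:

1. Strip each pellet with 600 µL of **10% pyridine/0.2 M NaOH for only 1–2 minutes**.
2. Spin hard immediately. Removing the cells must precede any further pyridine.
3. Make 500 µL of supernatant up to 20% with 375 µL of your existing reagent and 125 µL PBS.
4. Read it sealed, checking for drift over 15 minutes, then add dithionite to measure total heme.

For a 1 cm path, cuvette ferrous heme in µM is 1000 × corrected A557 / 34.7. Double that and multiply by 0.6 mL to obtain nmol extracted. Divide the hourly slope by dry mass in grams. This counts only recovered heme, so check that the dithionite totals stay comparable across the series.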